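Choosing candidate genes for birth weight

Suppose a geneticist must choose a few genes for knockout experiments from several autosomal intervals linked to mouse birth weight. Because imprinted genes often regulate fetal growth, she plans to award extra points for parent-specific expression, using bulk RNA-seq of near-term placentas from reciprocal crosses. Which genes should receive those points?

A new maternal call earns no points merely by passing contamination correction and filtering. Near term, some genes active in maternal cells adjoining mouse invasive trophoblast retain strong maternal bias despite adjustment against bulk maternal tissue. The dam's transcripts are probably responsible, although real imprinting remains possible. A knockout chosen on that evidence could therefore test the wrong individual's gene. For a crucial candidate, try measuring allelic expression in purified trophoblast. Meanwhile, list such genes as unresolved and reserve the bonus for validated genes and those with confirmed fetal bias.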